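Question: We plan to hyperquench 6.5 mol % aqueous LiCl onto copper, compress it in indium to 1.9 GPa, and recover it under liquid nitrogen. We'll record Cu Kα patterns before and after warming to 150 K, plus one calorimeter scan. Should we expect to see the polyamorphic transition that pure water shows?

Best answer: You would be identifying a process from its endpoints and its heat. Any densified glass can expand and release heat once it becomes mobile, so those observations needn't involve a transition.

Expect an exotherm and a halo shift much like water's: near 140 K and from about 31° to 26° if the glass is pressure-annealed, though unannealed glass may release its heat earlier. Yet at your concentration the glass may merely be relaxing, probably because it softens just where water transforms. You could report polyamorphism that isn't there.

Labs disagree about when this happens, so check whether your glass has one glass transition or two. Pressure-anneal it, scan at 30 K/min just past the exotherm, hold near 128 K for 30 minutes, cool and rescan. A separate first-scan transition near 120 K supports polyamorphism. One large step near 140 K in both scans, matching a concentrated reference, favors relaxation, but the rescan alone can't decide. Cross-check with diffraction every 2 K, looking for a jump with coexisting halos or a smooth drift.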